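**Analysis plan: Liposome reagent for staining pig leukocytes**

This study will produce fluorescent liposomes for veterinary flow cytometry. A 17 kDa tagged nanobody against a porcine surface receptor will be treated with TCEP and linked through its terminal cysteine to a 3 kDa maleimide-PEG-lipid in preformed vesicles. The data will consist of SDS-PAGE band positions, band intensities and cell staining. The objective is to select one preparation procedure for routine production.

**Primary analysis.** We will assign each product band an attachment number, calculated as (band mass − 17 kDa) / 3 kDa, before ranking any procedure by yield. Bands near 20, 23 and 26 kDa will be scored as one, two and three lipids, and a band near 34 kDa as probable dimer. A 26 kDa band will not be written off as unusual PEG mobility. Exposure to 200-fold TCEP for 15 minutes at room temperature can apparently reduce a nanobody's buried disulfide, allowing a maleimide-rich membrane to bind three thiols. Yield alone would rate that product highly.

**Conditions.** The leading candidates will use 200-fold TCEP for either 5 minutes at room temperature or 15 minutes on ice, with 4 mol% maleimide-PEG-lipid. Fifteen minutes at room temperature will serve as the harsh reference. Each reduction will be paired with 2, 4 and 8 mol% maleimide, with methoxy-PEG-lipid bringing total PEG-lipid to 8 mol%.

**Sample handling.** Protein will be spin desalted directly after reduction. Loading will be fixed at our production ratio of 100 maleimides per nanobody. Reactions will proceed at pH 7.4 for 2 hours at room temperature and then overnight at 4 °C, ending with a 100-fold excess of cysteine over maleimide. Samples will be run alongside free nanobody before dialysis, which would otherwise inflate apparent efficiency.

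**Selection rule.** We will calculate efficiency as conjugated / (conjugated + free), and the single-anchor share as the 20 kDa intensity divided by all conjugate intensity. The chosen procedure must score well on both. Heavy bands that give way to lighter conjugate under milder reduction will indicate over-reduction. Increased free protein will indicate too little reduction or maleimide.

**Verification and limits.** Staining will be assessed on receptor-positive and receptor-negative cells, with and without competing nanobody, since impaired binding from extra anchors is possible but unproven. Attachment numbers will be reported as estimates unless confirmed by mass spectrometry. Disulfide stability differs among nanobodies, so any replacement clone will undergo the same comparison.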